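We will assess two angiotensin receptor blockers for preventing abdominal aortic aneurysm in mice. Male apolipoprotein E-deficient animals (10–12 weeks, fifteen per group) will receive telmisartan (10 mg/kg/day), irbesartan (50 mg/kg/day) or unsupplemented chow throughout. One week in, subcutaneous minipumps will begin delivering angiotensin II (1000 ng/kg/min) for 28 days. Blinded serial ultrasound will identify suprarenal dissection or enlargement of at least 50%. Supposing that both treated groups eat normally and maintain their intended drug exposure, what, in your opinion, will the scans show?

Angiotensin II produces suprarenal dissection and aneurysm in these mice through AT1a receptors, which both drugs block. Treatment begins a week before infusion, so blockade will be established during the early period when medial tears and ruptures usually occur.

The infused agonist could in principle overcome that blockade. However, both drugs bind tightly and act for a long time, and these are substantial mouse doses. With exposure maintained, enough breakthrough to restore the disease is unlikely.

Protection might also reflect simple antagonism of the inducing agent and fail to extend to aneurysms of other origins. Such antagonism probably will explain most of the effect, but that is a reason to expect strong protection in this experiment. It limits broader claims, which would need a different model such as elastase injury, without changing the predicted scans.

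The scans should therefore show aneurysm or dissection in a majority of untreated mice, roughly 8 to 12 of the 15, often appearing within the first two weeks. A few controls may die of rupture and should be counted as events after necropsy. Both treated groups should show almost complete prevention, probably with zero or one affected animal each and suprarenal diameters remaining near baseline, at roughly 1 mm. Telmisartan and irbesartan are unlikely to be distinguishable from each other.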